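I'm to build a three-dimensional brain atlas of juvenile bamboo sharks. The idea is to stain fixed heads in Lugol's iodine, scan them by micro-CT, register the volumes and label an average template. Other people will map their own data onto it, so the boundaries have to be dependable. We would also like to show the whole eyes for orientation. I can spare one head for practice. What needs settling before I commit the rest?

I can't count on averaging to erase an artefact that recurs in every head. The lenses are candidates, since they stain strongly and can disturb scans, though I have only unsystematic experience in goldfish and bamboo sharks to go on.

Because we want whole eyes, I'll stain and scan my spare intact, remove its lenses, and immediately repeat the scan with the same settings. If the brain looks unchanged, I'll keep the eyes whole. If streaks or distortions in it clear, I'll remove the atlas specimens' lenses before staining and leave the eye cups for orientation.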